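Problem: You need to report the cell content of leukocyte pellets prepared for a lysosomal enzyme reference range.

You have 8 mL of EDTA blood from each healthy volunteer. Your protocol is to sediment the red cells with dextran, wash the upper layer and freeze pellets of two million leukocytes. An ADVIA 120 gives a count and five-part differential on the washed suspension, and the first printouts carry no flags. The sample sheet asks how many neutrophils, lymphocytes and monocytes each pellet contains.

Take the pellet's differential from a stained cytospin or flow cytometry with lineage markers, and disregard the suspension's automated differential, even when it is unflagged.

The ADVIA 120 classifies cells partly by myeloperoxidase staining. Even gentle isolation makes neutrophils release this enzyme, so some stain weakly and enter the monocyte gate. With 60% neutrophils and 6% monocytes, misreading a tenth of the neutrophils would double the monocyte count. The actual rate is not established, and the evidence comes from one laboratory.

For each volunteer, proceed as follows.

1. Run a count and differential on whole blood before adding anything, and record these as the donor's values.
2. Isolate gently, with consistent timing and few spins.
3. Read the suspension's total from the baso channel, which measures nuclear features and is unaffected. Divide the cells wanted by this concentration. Two million cells at five million per mL requires 0.4 mL.
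4. Determine the composition before freezing. Prefer flow cytometry if monocyte precision matters, since counting 400 cells estimates a 6% fraction only to about ±2.3 percentage points.
5. Multiply each fraction by the cells per pellet, and record the method used.

To check your preparations, compare their plots with those from whole blood. A neutrophil cloud that moves left in the peroxidase plot while the baso pattern stays put indicates degranulation. The baso polymorphonuclear fraction should roughly match neutrophils plus eosinophils, but that channel cannot separate lymphocytes from monocytes.

Whole-blood fractions are a cheaper substitute after dextran, but they assume equal recovery of cell types. Use them alone only if they agree adequately with cytospin or flow results from your first donors.

Expect some lysosomal enzyme loss during isolation. Interpret activities alongside the differential, because monocytes and granulocytes have more activity than lymphocytes. Normalise to leukocyte number, since residual red cells supply most of the protein.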